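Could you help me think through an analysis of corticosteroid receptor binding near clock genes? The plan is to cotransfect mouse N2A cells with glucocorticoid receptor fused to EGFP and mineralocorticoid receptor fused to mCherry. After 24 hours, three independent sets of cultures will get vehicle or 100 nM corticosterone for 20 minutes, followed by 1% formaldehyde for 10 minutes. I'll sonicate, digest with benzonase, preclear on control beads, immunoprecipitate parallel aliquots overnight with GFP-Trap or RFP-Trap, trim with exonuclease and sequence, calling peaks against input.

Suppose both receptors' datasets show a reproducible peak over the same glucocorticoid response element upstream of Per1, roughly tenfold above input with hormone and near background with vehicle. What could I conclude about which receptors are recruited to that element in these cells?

GFP-Trap and RFP-Trap use nanobodies that recognise the folded surface of their fluorescent protein, bringing down the tagged receptor and any DNA crosslinked to it. Exonuclease then trims that DNA to the edges of the protected complex.

With matching peaks, it is natural to ask whether either trap captures the other tag. That would require a shared binding surface, but EGFP comes from a jellyfish protein and mCherry from a coral protein, and they share only roughly 30% of their sequence. The nanobodies distinguish them well, so cross-capture is not a credible source of tenfold enrichment in both datasets. The near-background vehicle signal also shows that this DNA does not simply stick to the beads.

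You could conclude that corticosterone recruits both tagged receptors, glucocorticoid and mineralocorticoid, to that Per1 element within 20 minutes in these cells. Because these are parallel immunoprecipitations from a crosslinked population, the result leaves open whether they occupy the same DNA molecule at once and whether each contacts the DNA directly.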